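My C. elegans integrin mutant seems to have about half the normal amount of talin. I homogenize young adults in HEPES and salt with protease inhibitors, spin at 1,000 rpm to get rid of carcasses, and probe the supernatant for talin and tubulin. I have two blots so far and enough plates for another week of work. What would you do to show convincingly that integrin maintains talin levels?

The natural first move is to run more replicates and normalize carefully to tubulin. That would reproduce any bias in your preparation. Your buffer has no detergent, so talin attached to membranes or cytoskeleton may leave with the carcasses, and by different amounts in the two strains. Such a difference can be large enough to explain your whole result.

Spend the plates on two measurements instead. For total talin, boil roughly 100 adults in 60 µl of lysis and sample buffer with SDS, skip the spin, and put a quarter in each lane. For its distribution, prepare your usual homogenate, keep an input aliquot, and spin right away. Write down the g-force, as rpm varies in meaning between rotors. Suspend the pellet in the same volume as the supernatant, boil both with sample buffer, and load them volume for volume. Their signals should sum to the equivalent input. Compare P/(P + S), the pellet's share of that sum, between strains.

Your claim needs a drop in total talin. An undiminished total with a larger pellet share means that talin has redistributed.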